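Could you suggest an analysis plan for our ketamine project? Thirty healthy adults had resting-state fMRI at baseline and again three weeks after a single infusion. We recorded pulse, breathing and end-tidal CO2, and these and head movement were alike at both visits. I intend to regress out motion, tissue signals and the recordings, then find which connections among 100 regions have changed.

Go ahead with your planned regression, applied identically to both visits. Test atanh(r_followup) − atanh(r_baseline) across participants for each connection, with false discovery rate correction.

Scanning during an infusion would need more care. Ketamine then disturbs physiology and movement, leaving structured artefacts, and removing these with independent component analysis can turn apparent increases into mostly decreases. Your second scan came three weeks later, when the drug had long cleared, and physiology and movement matched baseline. That source of unequal noise is absent, so ordinary clean-up suits your question.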